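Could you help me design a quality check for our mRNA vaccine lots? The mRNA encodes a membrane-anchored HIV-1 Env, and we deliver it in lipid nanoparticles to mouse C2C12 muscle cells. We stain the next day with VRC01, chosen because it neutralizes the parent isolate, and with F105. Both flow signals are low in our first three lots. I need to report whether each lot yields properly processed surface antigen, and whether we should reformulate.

Hold off on reformulating. Both antibodies target the CD4 binding site, which a glycan can shield even on plentiful, well-cleaved Env. VRC01 can neutralize an isolate yet barely stain it, so neither its brightness nor its ratio to F105 justifies failing these lots.

First, establish how much antigen is present using 2G12 and PGT121. They bind elsewhere and are little affected by cleavage. Try both, then adopt one that recognizes your Env as the reference for every lot. If both are dim despite staining a positive control expressing the same Env, investigate delivery or expression.

Next, titrate cleavage-dependent PGT151 alongside F105, b6 and 39F. Subtract the matching mock-treated signal from every reading and divide each by the corrected reference. Report these values separately. You want strong PGT151 and weak binding by the other three, whatever VRC01 does.

Set acceptance limits in C2C12 cells using a known cleaved Env and your antigen's cleavage-defective counterpart. This is not a validated release assay, so check that immunoprecipitated plasma membrane Env is mainly gp120 with little gp160.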